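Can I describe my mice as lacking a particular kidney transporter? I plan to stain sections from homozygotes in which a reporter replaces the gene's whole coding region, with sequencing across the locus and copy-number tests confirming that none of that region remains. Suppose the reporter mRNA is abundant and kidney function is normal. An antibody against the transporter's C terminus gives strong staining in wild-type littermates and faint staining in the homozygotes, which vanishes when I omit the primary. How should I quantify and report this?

A hasty reading would take the antibody-dependent staining and abundant mRNA as evidence of leftover transporter, and wrongly demote your knockout to a partial loss. You can call these mice null.

The worry about leftover protein belongs to alleles that only remove the start codon or shift the frame just after it. Those leave the downstream coding sequence intact, and in mice a transcript that escapes decay can then produce a little real protein. Faint staining in such an animal is unresolved, and it cannot serve as a blank.

Your allele has verifiably lost the whole coding region. The abundant message encodes the reporter, and no choice of start site or splicing can recover transporter sequence that is missing from the genome. Losing the stain when you omit the primary shows only that the stain depends on that antibody, which is equally true of cross-reactions and nonspecific binding.

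Quantify it in the ordinary way.

1. Genotype the animals you use, and fix and section wild-type and homozygous kidneys identically.
2. Stain both genotypes in the same batch. Include a section without primary antibody to check autofluorescence and secondary binding.
3. Choose an exposure that keeps the wild-type signal within the linear range, and use it throughout.
4. Measure matching anatomical regions, since background can vary across the kidney, and average the measurements for each animal.
5. Subtract the homozygotes' mean from the wild-type values to obtain transporter-specific staining.
6. Show both genotypes with identical display settings, and present the locus verification with the images.

You do not need siRNA experiments or a second null to interpret this signal, because your animals already provide the reference that such work would seek. Report the faint staining as background, and conclude that the transporter is dispensable for the kidney functions you measured under those conditions.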